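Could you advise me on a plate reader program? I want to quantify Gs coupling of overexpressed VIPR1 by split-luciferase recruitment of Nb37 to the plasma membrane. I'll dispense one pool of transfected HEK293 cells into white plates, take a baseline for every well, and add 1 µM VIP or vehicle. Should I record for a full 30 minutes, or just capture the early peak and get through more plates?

Uneven transfection is the usual worry, but your wells share one pool and each has its own baseline. I'm more concerned that a single probe decides what counts as Gs. A probe earns its reputation against a limited set of alternatives. Where an untested one also triggers it, the intended target gets credit for both.

Microbiome researchers meet this when they infer a bile acid pathway from stool DNA. In short bowel syndrome, several of its genes turn up even when its products are nearly absent, probably because other bacteria carry similar genes.

Your second contributor is Gq/11, which VIPR1 also activates at the plasma membrane. That contribution happens to be fast and brief, so an early peak is especially likely to exaggerate Gs coupling.

Record the full 30 minutes, and add a pretreatment. Nb37, like KB1691, reports Gq/11-dependent activity as well as Gs, and longer recording alone won't separate them. Split your suspension, giving half 1 µM YM-254890, a Gq/11 inhibitor, and half 0.1% DMSO. Incubate for 30 minutes at 37°C and leave the inhibitor in throughout the read. Divide each well by its baseline, then subtract the vehicle response within each half. Report the response that survives the inhibitor as Gs.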